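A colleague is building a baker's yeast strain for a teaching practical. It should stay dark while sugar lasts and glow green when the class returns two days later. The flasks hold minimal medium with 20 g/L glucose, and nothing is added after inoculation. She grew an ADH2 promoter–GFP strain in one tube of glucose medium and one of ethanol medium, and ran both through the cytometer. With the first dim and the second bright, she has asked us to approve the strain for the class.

Most people would start with those two tubes, but neither contains what the students will measure. Cells consuming their own ethanol after glucose exhaustion behave differently from cells raised on ethanol. In minimal medium, ADH2 output can be tens of times lower, possibly because protein synthesis is already limited when it switches on.

She should try SSA1 first, since it rises across that diauxic shift and peaks at around two days. HXT7 would suit a next-day class. Support for SSA1 is thin, so a rehearsal is needed.

She should integrate SSA1, HXT7, ADH2 and TEF1 reporters at one locus with the same terminator, and grow them beside a GFP-free strain in the class medium, buffered with 100 mM MES. Samples are needed early, every four hours around the shift, and through to 48 hours, with glucose and ethanol assays to locate the shift. From mean fluorescence and forward and side scatter, she can calculate N = FL / sqrt(FSC × SSC). The right strain starts near the GFP-free value and ends well above it.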